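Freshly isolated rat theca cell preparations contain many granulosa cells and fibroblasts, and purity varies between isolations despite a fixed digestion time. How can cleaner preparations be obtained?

Remove the granulosa cells before digesting, then add a Percoll step. Inconsistent follicle puncture is the likeliest reason your purity varies.

Use immature rats of matched age and priming. Trim off fat, bursa and oviduct, puncture follicles thoroughly, and rinse until the washes run clear. Digest in roughly 4 mg/mL collagenase with DNase at 37°C for 45 to 60 minutes, keeping enzyme lot and tissue load constant and stopping by appearance.

Layer over 44% Percoll topped with Percoll at 1.055 g/mL, spin at 400 g for 20 minutes without braking, and collect the theca cells from the lighter layer.

If fibroblasts persist, try preplating for 15 to 20 minutes, accepting some theca loss, or digest only dissected, scraped follicle shells. Check each batch by CYP17A1 (theca) and FOXL2 (granulosa) staining.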